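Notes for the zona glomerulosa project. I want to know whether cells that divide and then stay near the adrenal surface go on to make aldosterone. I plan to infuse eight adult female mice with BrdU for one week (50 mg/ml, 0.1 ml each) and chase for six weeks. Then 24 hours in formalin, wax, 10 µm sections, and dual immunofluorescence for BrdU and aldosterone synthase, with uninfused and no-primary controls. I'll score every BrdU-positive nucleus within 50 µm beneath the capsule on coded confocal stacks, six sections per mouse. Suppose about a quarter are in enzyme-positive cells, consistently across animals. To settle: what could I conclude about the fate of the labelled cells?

Consider a cell that copies its DNA during the infusion. It takes up BrdU, divides, and spends six weeks staying put, moving inward or dividing further. It is scored only if it remains near the capsule with detectable label. Handling on the final day can change aldosterone secretion within minutes, but synthase protein changes over hours to days, and prompt fixation preserves it. The stain should therefore reflect the cell's settled state.

That cell need not be steroidogenic, because capillary endothelium also incorporates BrdU and lacks the enzyme. Endothelial and stromal nuclei could make up an appreciable part of the count, but they would only dilute the positive fraction. If, for illustration, they were a fifth of labelled nuclei, the fraction among cortical cells would rise from 25% to about 31%. To create the positive result, their nuclei would have to be routinely assigned to neighbouring stained cytoplasm, which is unlikely with confocal stacks and their flattened shape. They matter mainly for interpreting the negative cells, which can also include enzyme-negative glomerulosa cells and outer fasciculata cells.

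The cell's starting state is also unrecorded. It may have been a progenitor that later switched on the enzyme, or a glomerulosa cell that already expressed it when it divided. Most proliferating cells in this region lack the enzyme, which favours the first route, but either gives a recently divided cell equipped to make aldosterone.

The supported conclusion is that some cells that divide and stay near the surface, or their daughters, are differentiated aldosterone synthase-expressing cells six weeks later, making up about a quarter of the label-retaining nuclei in that band. This is good evidence of capacity to make aldosterone. The remaining three quarters cannot be called undifferentiated or stem cells from this stain alone, and adding SF-1 and CD31 would help identify them.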